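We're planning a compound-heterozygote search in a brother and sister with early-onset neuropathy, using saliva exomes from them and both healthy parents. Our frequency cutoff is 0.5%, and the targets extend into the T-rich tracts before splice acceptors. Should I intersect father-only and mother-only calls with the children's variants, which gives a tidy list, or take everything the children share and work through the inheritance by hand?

The two routes differ in whether a single failed detection can eliminate a candidate unseen. Where it can, the losses fall on true cases that are awkward to measure. In bacterial sorting experiments, for instance, dropping every species not detected before the sort can remove real binders that were simply too rare to register.

Your awkward cases lie in those T-rich tracts, where slippage and ambiguous alignment disrupt calling. A splice variant could be called in both children but missed in their mother, and your tidy list would lack the causal gene. Allowing missing genotypes wouldn't be enough, since she could be called homozygous reference.

Take your second route. Keep any gene, disease-associated or not, with two rare heterozygous coding or splice-region variants in both children, and add the parents afterward for phase and priority. When neither parent has a call, open the family's alignments, because two independent new mutations are very unlikely. Reject on inheritance only if the reads justify it, as when one healthy parent clearly carries both variants and penetrance is complete. Confirm the rest by Sanger sequencing, and test suspected splice effects in RNA.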